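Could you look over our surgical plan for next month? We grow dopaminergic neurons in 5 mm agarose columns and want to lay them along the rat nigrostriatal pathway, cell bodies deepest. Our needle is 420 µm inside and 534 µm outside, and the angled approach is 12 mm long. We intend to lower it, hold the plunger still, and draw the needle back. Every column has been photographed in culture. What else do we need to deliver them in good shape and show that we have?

The change that matters most is keeping the tip closed until it reaches the nigra. Brain can enter your bore during those 12 mm and squash the neurons and axons toward the plunger before you release anything. Moving the column to the very tip would only make it bear that load directly.

At the bench, cut about 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside. That leaves something to grip above the skull, but check that there is bare needle above for it to slide onto. Shut one end with an electric bag sealer, trim the weld to 0.5 mm, and slit it three times along the tubing's axis. The slits let air escape and help it tear. Rehearse in gel, altering weld and slits until these sheaths stay shut going in yet yield to a light tug.

In surgery, load the cell body end nearest the tip and slip a sterile sheath over the needle. Open the dura, advance all the way, and lock the needle. Lift the sheath with forceps to rupture its end. Only then should you retract needle and sheath, with a separate arm keeping the plunger motionless.

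For proof, euthanise a few rats straight away, before degeneration can confuse the picture. Keep each trajectory within a slab about 2 mm thick, because thin sectioning can pull out the core. Allow about a week per antibody step, clear the tissue, and collect confocal stacks. You want the separate cell body zone and full-length axons of your photographs, since agarose can look perfect around crushed contents.

Your track will be about 150 µm wider. The benefit rests on sparse, qualitative evidence, which makes your own check essential. Even with good delivery, allow for only about half the grafts having full-length axons at a month.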